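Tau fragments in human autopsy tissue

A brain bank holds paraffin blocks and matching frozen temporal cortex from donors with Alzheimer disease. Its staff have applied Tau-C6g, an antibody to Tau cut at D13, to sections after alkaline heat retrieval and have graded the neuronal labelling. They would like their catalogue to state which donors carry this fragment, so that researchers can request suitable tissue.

Those grades record only immunoreactivity. Tau-C6g stains paraffin-embedded mouse brain lacking its epitope, and Alzheimer staining can survive preadsorption with cleaved Tau. A denaturing blot of frozen cortex is more informative. Prepare a standard from 200 ng recombinant human Tau and 330 ng active Caspase-6 (37°C, one and four hours). With the standard detected, look for a Tau-sized donor band absent from undigested recombinant Tau and wild-type mouse brain. Never catalogue a bandless donor as fragment-free, because cleaved brain Tau can escape detection. Validation is sparse, so check sensitivity with Caspase-6-digested cortical extract.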